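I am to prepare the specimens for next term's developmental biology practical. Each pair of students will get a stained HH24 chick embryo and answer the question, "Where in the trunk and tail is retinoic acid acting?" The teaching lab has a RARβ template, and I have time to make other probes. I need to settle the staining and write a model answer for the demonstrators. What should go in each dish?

The routine choice would be one RARβ whole mount, and it would teach the class something false. Students would see a stained trunk neural tube and a pale tailbud, then write that retinoic acid (RA) signalling stops short of the tail. At this stage, the chick tailbud is signalling even though RARβ shows up poorly.

So I'll split the embryos into two batches, staining one for RARβ and the other for Crabp2. The latter is an RA target with an easily seen tailbud pattern. My handout will explain why we believe it: extra RA strengthens the stain, and blocking the pathway weakens it in most embryos.

The model answer will place RA activity in both trunk neural tube and tailbud mesoderm progenitors. It will add that trunk colour proves only that the RARβ probe works, and that neither stain measures concentration.

Someone will ask why the genes disagree. Their differently spaced response elements might matter, or RA might be low and Crabp2 easier to detect. I'll offer both as possibilities. Each dish gets two embryos, one per probe.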